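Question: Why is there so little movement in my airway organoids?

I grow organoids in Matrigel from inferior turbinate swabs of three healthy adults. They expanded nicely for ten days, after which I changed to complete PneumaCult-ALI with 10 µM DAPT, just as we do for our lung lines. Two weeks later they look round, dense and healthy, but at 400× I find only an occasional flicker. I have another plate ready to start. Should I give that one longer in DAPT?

Best answer: Look for lumens before you extend DAPT. Lung organoids stay hollow as they grow, but nasal ones usually remain solid, and your word "dense" suggests that yours did. The ciliated surface normally points inward in Matrigel, so there is probably nowhere for cilia to beat.

Hollow out the next plate first. Take baseline pictures, then replace the expansion medium with Advanced DMEM/F-12 plus HEPES, GlutaMAX and penicillin/streptomycin stocks at 1% each. Add nothing else, not even DAPT. Renew it after two days. After four, confirm that cavities are both more common and wider.

Now start PneumaCult-ALI with its supplements, heparin, hydrocortisone and 10 µM DAPT, changing it every second day. Dense beating can appear along the inner edge within another 6–10 days. Count beating organoids as a fraction of the total, because picking the best hides failures, and confirm with acetylated tubulin staining.

Experience with this step varies between labs, and the evidence is thin. Keep one well per donor on your old schedule to see whether it helps you.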